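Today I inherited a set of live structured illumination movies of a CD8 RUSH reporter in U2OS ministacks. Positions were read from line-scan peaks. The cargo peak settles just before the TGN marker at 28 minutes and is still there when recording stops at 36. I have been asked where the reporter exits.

Line-scan peaks can blend unresolved pools much as centroids do. Cargo concentrating in the TGN, plus fresh cis arrivals, could look trans. Before claiming bypass, I'll record to at least 60 minutes, until the ER empties, and watch for TGN overlap. I'll use immuno-EM at the plateau to look for separate cis and TGN pools. I'll also test whether a soluble furin-site reporter is secreted entirely cleaved while staying mostly intact inside cells. Labs report mixed findings, so I need to check that these three agree in U2OS.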